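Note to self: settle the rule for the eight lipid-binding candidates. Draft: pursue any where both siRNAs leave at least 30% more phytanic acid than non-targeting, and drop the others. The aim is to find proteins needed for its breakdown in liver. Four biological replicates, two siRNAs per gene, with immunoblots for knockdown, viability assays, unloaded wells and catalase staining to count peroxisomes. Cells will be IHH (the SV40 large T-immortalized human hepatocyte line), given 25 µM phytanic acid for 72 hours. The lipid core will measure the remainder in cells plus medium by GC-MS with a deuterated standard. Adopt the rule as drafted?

The rule scores what is left over, so its sensitivity depends on how much the control cells remove. If they clear 20% of the dose in 72 hours, 80% remains, and even a complete block leaves only 25% more than control. They must clear about 23% for a hit to be possible at all. With roughly first-order loss and a knockdown that halves the rate, they need to clear about 40%, and more to pass comfortably above noise.

Nothing in the plan establishes that IHH cells do this. Immortalized hepatocytes often lose some specialized liver metabolism, and 25 µM across the whole medium volume is a substantial load for one monolayer. Catalase staining shows that peroxisomes are present, but says little about flux through alpha-oxidation. If that flux is low, all eight candidates would be dropped whatever they do in liver.

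The other worries are well covered. Requiring two siRNAs limits off-target hits, the immunoblots expose failed knockdown, and viability assays catch substrate left behind because cells died. Measuring cells plus medium stops uptake from masquerading as breakdown, assuming the usual hydrolysis to total fatty acids, and the deuterated standard corrects for recovery. Unloaded wells give you background, however, rather than turnover. Four replicates could therefore produce a precise, well-controlled set of negatives from an assay unable to return a positive.

Don't adopt the rule yet. First run non-targeting siRNA against knockdown of PHYH, the known alpha-oxidation enzyme, under the planned conditions, with loaded cell-free wells to show how much substrate disappears because of the cells. If controls clear a substantial share and confirmed PHYH knockdown leaves comfortably more than 30% extra, adopt the rule for candidates whose proteins were successfully depleted. If not, drop nothing on this readout, and move to measuring product formation from labelled phytanic acid, in cells where PHYH knockdown gives a clear loss of signal.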